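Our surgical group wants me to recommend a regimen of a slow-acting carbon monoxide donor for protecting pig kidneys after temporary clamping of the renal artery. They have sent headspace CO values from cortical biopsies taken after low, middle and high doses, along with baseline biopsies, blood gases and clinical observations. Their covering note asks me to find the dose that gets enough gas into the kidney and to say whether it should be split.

I will recommend choosing the regimen by preserved kidney function and tolerability. A biopsy reports total CO, including a sizable pool that the kidney already had. A protective dose could vanish within the variation of that pool, and escalating until the reading moves could expose the pigs to more than they need.

The blood gases and observations can identify tolerable candidates. Each then needs a concurrent comparison with the matching CO-depleted product in clamped animals, which separates the effects of CO from those of the leftover molecule. We should agree in advance on a worthwhile reduction in the area under the creatinine curve. I will favor the lowest tolerated dose that delivers it with a 95% interval excluding zero, then check tubular injury histologically. Split and single dosing should be compared at the same total.

Before anyone calls a flat biopsy result failed delivery, I will calculate 16×(SD/difference)². Detecting half a standard deviation takes about 64 pigs per group.

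My reasoning rests on limited mouse evidence. Biopsy CO could still earn a role if it tracks protection in our pigs.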